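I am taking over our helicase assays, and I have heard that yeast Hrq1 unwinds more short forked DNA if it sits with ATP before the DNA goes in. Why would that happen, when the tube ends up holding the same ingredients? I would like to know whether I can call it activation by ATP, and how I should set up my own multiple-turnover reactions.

I can rely on the effect itself: the plateau roughly doubles, though some fork stays duplex. The cause has not been settled. ATP could activate the protein. It could also keep it from losing activity in the warm tube, or Hrq1 that meets DNA without nucleotide could bind in an unproductive way.

I am tempted to credit the breakup of oligomers, since ATP does shift them toward smaller species. But purified monomer shows the gain too, and breaking up oligomers cannot account for that.

Fortunately, I can choose a protocol without knowing the mechanism. From one batch, I will hold one sample with ATP and MgCl2 and another with fork and MgCl2, both for 5 min at 37 °C. I will start each with its missing component, ending at 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. With only the customary DNA-first tube, I might wrongly blame reannealing or poor protein.

I will leave "activation" out of my write-up, state the order beside each plateau, and measure yields ATP first wherever that gives more.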